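Colonies grown from a homogenised lymph node are easily misread as bacteria that penetrated its immune tissue. The homogenate also contains the capsule and attached vessels, where bacteria can lodge without ever getting further, and where rinsing is unlikely to dislodge them all.

An apparently late voltage-dye signal over a mouse's thin right ventricle can likewise be misread as slow conduction, when it probably includes light from the septum behind. Each measurement assigns a neighbour's contribution to the structure under study.

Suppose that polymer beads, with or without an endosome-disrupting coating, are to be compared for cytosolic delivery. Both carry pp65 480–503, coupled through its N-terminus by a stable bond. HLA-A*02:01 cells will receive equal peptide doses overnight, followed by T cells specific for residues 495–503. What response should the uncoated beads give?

The assay equates display with entry, so anything displayed without entering will exaggerate delivery. Beads resting against the membrane correspond to the capsule's bacteria or the septum's light. On antibodies, this peptide loads surface MHC-I directly because it terminates at the epitope's anchor. Beads may allow this too, in which case uncoated ones will stimulate T cells and make the coating seem unnecessary. A response to cells loaded at 4 °C, then washed and lightly fixed to prevent later uptake, would support that suspicion.

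Sectioning can locate bacteria, but here the outside route must be closed chemically. Extend the peptide to about 516, giving a native tail that should prevent direct loading yet be removable inside. Antibody fusions need at least seven residues, preferably 13–16. Screen those lengths on beads, and choose the strongest that is positive after 18 hours at 37 °C and negative after 3 hours at 4 °C.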